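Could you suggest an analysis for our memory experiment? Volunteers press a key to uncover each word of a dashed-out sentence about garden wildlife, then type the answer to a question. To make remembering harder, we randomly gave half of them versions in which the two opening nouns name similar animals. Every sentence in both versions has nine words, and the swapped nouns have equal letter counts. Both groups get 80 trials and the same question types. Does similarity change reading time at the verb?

Compare the groups directly at the verb. Fit log(RT) ~ similarity * trial + (1 | participant) + (1 | item), adding random slopes where the data support them. Standardize trial, and code dissimilar as −0.5 and similar as +0.5. With b as the similarity coefficient, report 100 × (exp(b) − 1) as the percentage change, along with its interval.

That comparison would be unsafe if you had made the task harder by adding words. In a moving-window display, people given longer sentences can read the unchanged words about a quarter faster, even when most of the addition comes later and they recall less. Such a shift could swamp a similarity effect. Your groups both see nine words behind equally long masks, so length cannot separate them, and you need no extra control group.

Analyze accuracy with a logistic mixed model using the same predictors, and check as usual that the swapped nouns are comparable in frequency. You can then interpret a difference at the verb as an effect of your noun manipulation.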